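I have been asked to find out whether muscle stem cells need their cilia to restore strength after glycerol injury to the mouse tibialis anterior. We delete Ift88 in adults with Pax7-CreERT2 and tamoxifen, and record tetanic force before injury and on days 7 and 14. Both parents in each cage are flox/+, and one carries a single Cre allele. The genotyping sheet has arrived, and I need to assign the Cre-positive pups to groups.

The usual move is to call everything except flox/flox a control, but that assumes one Ift88 copy is enough. Losing one allele in these cells can reduce both ciliation and regeneration, so Cre-positive flox/+ mice would pull my control mean toward the knockouts.

The measured difference equals the true difference times (1 − ph), where p is the heterozygous share of controls and h is their share of the knockout deficit. My cross gives p = 2/3. If h were 0.5, I would lose a third of the effect.

I will therefore compare Cre-positive flox/flox mice with Cre-positive +/+ littermates, give both tamoxifen, and divide each force reading by that animal's baseline. Each genotype is one eighth of the pups, so n mice per group means breeding about 8n.

The heterozygotes get their own group. Evidence for their deficit is thin, and it may differ in this muscle and injury, so I will estimate h myself as (control − heterozygote)/(control − knockout). They stay separate even if their difference from controls is nonsignificant.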